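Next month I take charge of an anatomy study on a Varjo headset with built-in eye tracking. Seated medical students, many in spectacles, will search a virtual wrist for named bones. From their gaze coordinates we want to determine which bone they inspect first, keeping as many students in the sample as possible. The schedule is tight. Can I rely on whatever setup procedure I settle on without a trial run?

The spectacles stand out, and what I know about them comes from a different headset, the Vive Pro Eye. There, wearers give less accurate and less precise data even after calibrating. Informal experience with that model is that frames fold rubber flaps over the illuminators, not always spoiling the view, and that calibration generally succeeds with the flaps down and the headset warmed against fog.

I cannot assume that the Varjo has the same obstruction, remedy or loss of accuracy. Warming it, looking for fog or displaced padding, and refitting before excluding someone are worth trying.

What I can rely on now is measuring error directly, which a calibration pass cannot replace. Each session will include head-fixed targets spanning the bones' locations and depths. After omitting the first 0.5 s, I will use 1 s of gaze-to-target angles, taking their mean for accuracy and standard deviation for precision.

Whether neighboring bones can be distinguished needs testing. I will adopt the validation as it stands and pilot the fit and region sizes with spectacle wearers.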